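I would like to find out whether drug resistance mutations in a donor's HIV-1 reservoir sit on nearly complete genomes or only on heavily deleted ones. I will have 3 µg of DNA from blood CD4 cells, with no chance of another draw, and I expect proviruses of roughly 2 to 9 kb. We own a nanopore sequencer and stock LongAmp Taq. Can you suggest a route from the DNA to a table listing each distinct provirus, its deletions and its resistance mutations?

Your table depends on long genomes surviving amplification alongside short ones. With the recipe below, expect them to survive. Four ten-cycle rounds give enough DNA for nanopore sequencing and retain bands from 700 bp to 10 kb. Isolating a long fraction first would waste irreplaceable DNA, and limiting dilution would take many wells.

1. Set up six independent reactions with 500 ng each. Pre-amplify with LongAmp Taq and outer primers for six cycles, then clean up. Four or fewer cycles are unreliable for rare targets.
2. Run two cycles with nested primers that add a unique molecular identifier (UMI) and a universal tail to each end. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Amplify with universal primers in four rounds of ten cycles, extending for ten minutes at 65°C. Clean with 1.0× beads after each round, and carry 10 µl of the 30 µl eluate into fresh mix for the next. Keep every round and cleanup, because this schedule supplies the yield you need.
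4. Sequence with the reactions separately barcoded. Group reads by UMI pair and discard chimeric pairings, which could link a mutation to the wrong genome. Require at least 15 reads per group for about 99.9% accuracy.
5. Merge duplicates, since one template acquires several UMIs. A workable rule joins similarly sized sequences above 99.5% identity. It can also join nearly identical proviruses, so inspect resistance positions before merging.
6. Align each distinct sequence and record its deletions and mutations.

Expect to recover about a tenth of the input copies, so describe any mutation missing from long genomes as undetected there. Leave read counts out of the table, because they do not measure abundance. Wherever one consensus contains both a resistance mutation and a nearly complete genome, report the two as linked.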